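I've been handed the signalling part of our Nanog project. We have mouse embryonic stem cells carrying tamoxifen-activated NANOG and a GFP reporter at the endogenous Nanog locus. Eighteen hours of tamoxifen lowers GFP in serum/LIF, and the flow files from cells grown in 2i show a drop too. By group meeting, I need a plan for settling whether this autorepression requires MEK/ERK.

Was ERK off for all eighteen hours? Probably not. The CHIR99021 in 2i lets phosphorylated ERK (pERK) return from about eight hours after feeding, despite 1 µM PD0325901 and even without NANOG induction. I need PD0325901 alone in serum/LIF, which should hold pERK down and abolish the autorepression that 2i permits. I'll adapt cells for two passages, then compare GFP with and without tamoxifen in each medium. Losing repression only with PD0325901 alone would indicate dependence. Other labs' results are mixed, so I'll blot pERK throughout our assay in both media.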